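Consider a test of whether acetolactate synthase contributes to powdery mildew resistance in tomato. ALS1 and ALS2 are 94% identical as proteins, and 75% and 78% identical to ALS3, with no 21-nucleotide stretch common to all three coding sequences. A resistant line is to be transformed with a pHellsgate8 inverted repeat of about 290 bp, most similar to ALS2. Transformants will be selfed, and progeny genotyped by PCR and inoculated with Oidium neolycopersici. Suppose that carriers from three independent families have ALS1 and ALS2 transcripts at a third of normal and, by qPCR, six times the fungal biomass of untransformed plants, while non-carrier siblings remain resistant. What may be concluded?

Your hairpin could conceivably silence ALS3 too, since having no 21-nucleotide stretch common to all three genes doesn't exclude one shared by ALS2 and ALS3. At roughly 75% nucleotide identity, though, a 290 bp fragment would usually contain no such match, and an isolated one would supply few effective small RNAs. Substantial ALS3 knockdown is unlikely, and a pairwise alignment and transcript measurement would check it.

Tissue culture, antibiotic selection and insertion can also alter plants, but three independent families with resistant non-carrier siblings make those poor explanations. Because you genotype by PCR, the inoculated carriers face no selective agent that their siblings escape.

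Reduced ALS could limit branched-chain amino acids and weaken the plants generally. That would matter if carriers were markedly stunted or chlorotic, but it would explain how ALS supports resistance without removing its contribution.

You can conclude that knocking down ALS1 and ALS2 together compromises this line's resistance, allowing about sixfold more fungal growth, so acetolactate synthase contributes to it. You can't yet say which of the two genes matters, or whether the role is in defence signalling or supporting metabolism.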